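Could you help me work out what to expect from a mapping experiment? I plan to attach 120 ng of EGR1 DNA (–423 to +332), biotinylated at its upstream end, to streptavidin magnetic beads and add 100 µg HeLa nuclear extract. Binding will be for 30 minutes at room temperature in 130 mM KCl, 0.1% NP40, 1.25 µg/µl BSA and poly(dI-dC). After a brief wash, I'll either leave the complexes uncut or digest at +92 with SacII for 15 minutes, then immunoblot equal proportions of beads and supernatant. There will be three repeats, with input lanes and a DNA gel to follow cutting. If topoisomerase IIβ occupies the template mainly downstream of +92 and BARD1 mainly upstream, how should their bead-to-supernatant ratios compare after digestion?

Cutting at +92 leaves about 515 bp attached to the beads and releases about 240 bp. This kind of mapping works best with stable, site-bound complexes, because it assumes that proteins follow their own fragment and that the site remains cleavable.

Topoisomerase IIβ can contact two DNA segments, so it might tether the released piece to the beads. Erasing the contrast would require most of it to hold such bridges throughout digestion. That is unlikely on short linear DNA without added ATP to close its clamp, and retained downstream DNA would be apparent on the gel. Conversely, either protein could dissociate during the 15 minutes, but uncut samples held in the same buffer measure that loss.

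SacII can also cut isolated sites slowly, and bound proteins may obstruct it. Partial cutting would shrink the difference without reversing it, and the DNA gel will show its extent.

After digestion, topoisomerase IIβ should therefore have the lower bead-to-supernatant ratio. Its ratio should fall clearly relative to the uncut sample, dropping below one if cutting is efficient and nonspecific bead binding is modest. BARD1 should remain mainly on the beads, with a ratio close to its uncut value.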